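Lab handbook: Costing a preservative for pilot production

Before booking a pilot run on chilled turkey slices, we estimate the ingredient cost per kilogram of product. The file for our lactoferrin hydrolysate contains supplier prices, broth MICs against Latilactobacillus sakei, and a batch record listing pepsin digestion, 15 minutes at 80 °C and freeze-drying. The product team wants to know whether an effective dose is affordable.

Most people would price the dose from the recorded MIC, but heating the digest could inflate that estimate around twentyfold.

1. Remake the digest and stop half with 1 M NaOH to pH 8.0, because active components may lack lactoferricin's heat tolerance.
2. Heat the remainder and match pH and salt, so that only heating differs.
3. Calculate heated MIC divided by unheated MIC across independent batches, because twentyfold is thinly supported. Four or more suggests real loss.
4. Cost the better preparation after confirming its dose in turkey, including any cooking, because broth potency may not carry over.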